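A protein that deteriorates quickly at 37 °C is easily dismissed as badly made. Yet the detergent CHAPS, added for solubility, can accompany a large fall in melting temperature, probably because it binds greasy surfaces exposed by unfolding.

Faint antibody staining of a plant cell wall likewise suggests that the target is scarce. For some antibodies, however, a high-salt wash is responsible, probably because it weakens binding. In both cases, an abundant helper ingredient changes the property under examination.

Exercise

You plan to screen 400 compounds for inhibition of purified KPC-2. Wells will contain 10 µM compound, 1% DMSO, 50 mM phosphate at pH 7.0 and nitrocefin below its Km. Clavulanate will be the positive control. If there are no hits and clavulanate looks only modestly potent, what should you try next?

Solution

Before buying another library, examine what every well contains in excess. Phosphate corresponds to the detergent and the salt, and the apparently feeble compounds to the fragile protein and the missing target. It makes clavulanate look weaker, and may hide new compounds that need the same site.

Unlike those cases, this one has a settled explanation. Phosphate competitively inhibits KPC-2, with a Ki near 7 mM, so 50 mM raises Km and IC50 values severalfold. Titrate clavulanate in 10, 25 and 50 mM phosphate, using NaCl to equalise ionic strength. Its IC50 should rise with phosphate. Then rescreen in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0.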